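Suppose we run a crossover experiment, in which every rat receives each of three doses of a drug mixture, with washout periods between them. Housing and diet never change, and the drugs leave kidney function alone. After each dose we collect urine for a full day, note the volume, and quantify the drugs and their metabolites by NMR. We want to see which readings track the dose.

Many of you would multiply by volume straight away. Yet that can worsen most of your dose relationships. Steady housing and daylong collection have probably smoothed out much of the dilution, and you would be importing collection error while leaving absorption and metabolism as variable as before. Even water-soluble metabolites may improve barely, or deteriorate. The evidence is sparse, so check it yourself. Fit each analyte both ways, and bootstrap the difference in R², keeping each rat's samples together. Stay with concentration unless amount clearly does better.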